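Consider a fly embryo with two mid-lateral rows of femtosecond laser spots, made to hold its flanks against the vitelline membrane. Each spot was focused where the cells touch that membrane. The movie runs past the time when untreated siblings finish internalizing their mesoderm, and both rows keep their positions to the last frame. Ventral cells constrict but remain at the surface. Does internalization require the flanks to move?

Most of you would start by treating the rows as fixed and comparing this embryo with its siblings. Here, that is right. The assumption fails when the focus lies 2–5 μm inside the tissue, because those attachments resist for a while and then let go. But these spots were placed at the contact with the vitelline membrane, where bonds last through invagination, and the rows never moved. So make the ordinary comparison, using the entire movie. Constriction without internalization supports the conclusion that the mesoderm needs lateral tissue movement to get inside.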